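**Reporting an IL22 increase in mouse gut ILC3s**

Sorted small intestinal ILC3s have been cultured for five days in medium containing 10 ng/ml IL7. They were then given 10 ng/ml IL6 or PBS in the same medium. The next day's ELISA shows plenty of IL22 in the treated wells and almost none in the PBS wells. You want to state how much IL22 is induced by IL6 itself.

**Possible problem:** IL7 can amplify IL6 while inducing little IL22 alone, so subtracting the PBS wells leaves any synergy in your answer. The evidence comes from one mouse lymphoma line, so test your ILC3s.

**Fix:** Wash the cells and repeat PBS and IL6, each with and without IL7. Subtract each arm's own PBS value. A reproducibly larger increase with IL7 indicates synergy. Recalculate per viable cell and confirm that deprived cells still respond to IL23, because failing cells give the same pattern. If they deteriorate, report the induction as conditional on IL7.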